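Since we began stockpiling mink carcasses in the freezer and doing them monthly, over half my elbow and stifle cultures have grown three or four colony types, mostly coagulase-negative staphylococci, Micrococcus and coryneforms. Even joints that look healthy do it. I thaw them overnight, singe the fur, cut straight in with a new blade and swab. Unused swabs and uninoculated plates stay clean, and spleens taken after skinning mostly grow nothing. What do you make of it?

This looks like skin and fur flora carried in as you cut. Those are typical skin organisms, healthy joints grow them too, and the spleens, which you take after skinning, are mostly sterile. Singeing can miss organisms in hair and skin folds, and a new blade is contaminated as soon as it passes through.

Before cutting through skin, disinfect it with 70% alcohol. Let the fur dry fully, move the bottle and wipes away, then flame for 2 to 4 seconds. Expect fewer mixed cultures, though some will remain and dense mink fur may limit the benefit. Sample a normal-looking joint first on each carcass as a control.

There are three possible routes, in order of likelihood:

1. The blade or swab is picking up organisms from the skin. Freezing probably made this worse because a thawed coat is wet, singes poorly and leaks dirty fluid into the cut. As an alternative to cutting through it, skin the limb first, change gloves and instruments, dry the exposed capsule and sear it briefly with a hot spatula. Either way, open the joint with a fresh blade and use a fine-tipped swab, as a standard one can hardly enter a mink joint without touching the edges.
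2. Surface organisms are multiplying during the thaw, especially at room temperature. Thaw at 4°C, allowing 24 to 48 hours, with the carcasses separated and draining, and sample as soon as the limbs bend.
3. Organisms are reaching the joints before freezing, through wounds or slow cooling. The clean spleens make general post-mortem spread unlikely, but avoid damaged limbs and freeze carcasses promptly in a single layer.

To check, take six to ten carcasses from the next batch and sample one side after alcohol and flaming and the other after skinning and searing. Swab the flamed skin too. If mixed growth falls and what remains matches the skin, you have your answer, and can keep the cleaner method. If both still often grow mixtures, compare a few fresh carcasses, and fall back on sampling before freezing if those are clean.

I'd record the existing mixed cultures as contaminated and uninterpretable, since they could conceal a pathogen. Give weight to a pure or dominant growth from a joint with lesions, particularly with neutrophils on a smear. An organism that is just as common in the controls says little by itself. Freezing also reduces recovery of fragile organisms, so culture obviously swollen joints fresh when you can.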